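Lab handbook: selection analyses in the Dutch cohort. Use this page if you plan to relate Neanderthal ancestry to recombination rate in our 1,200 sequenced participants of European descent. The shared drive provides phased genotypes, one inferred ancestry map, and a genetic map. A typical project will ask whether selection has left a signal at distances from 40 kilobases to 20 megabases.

1. Run a second ancestry caller on the same participants, because Neanderthal maps of Europeans agree strongly above several megabases but weakly at tens to hundreds of kilobases.
2. Keep both mean probabilities and thresholded calls, since the threshold can change the result.
3. Separate the scales with Haar wavelets, so that broad agreement cannot hide fine disagreement.
4. Correlate the maps with each other and with recombination at each scale, because a selection claim should survive changing maps.
5. If any scale fails, try limiting your conclusions to the passing scales before attempting anything else.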